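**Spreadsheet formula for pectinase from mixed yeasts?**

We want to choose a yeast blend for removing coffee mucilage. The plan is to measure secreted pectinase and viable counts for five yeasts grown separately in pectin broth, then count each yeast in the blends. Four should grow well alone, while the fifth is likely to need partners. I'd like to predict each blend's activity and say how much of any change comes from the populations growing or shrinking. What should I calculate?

**Best answer**

Check that activity follows cell number before building it into a formula. With amylase from Bacillus and Paenibacillus, activity mostly stops rising as counts increase. Multiplying per-cell activity by mixed-culture counts then gives several times the error of adding monoculture rates, and the gap is easily mistaken for stimulation or suppression. Your yeasts may or may not share that behaviour, so the first two steps matter most.

1. Grow your main producer alone in triplicate to its usual density, its density in a blend and one between. Keep pectin and harvest time the same. If activity per cell is roughly constant, you can scale that yeast by count.

2. Otherwise, begin with the unweighted total of the monoculture rates, and test it on a few blends.

3. To estimate the effect of growth in that case, obtain a density series for each yeast. You could borrow the bacterial approach of adding 0 to 10% partners' spent medium, filtered at 30 kDa and confirmed to have no enzyme activity.

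4. Fit V(n) = un/(K + n), where n is density, u is the plateau and K is the density giving half the plateau. For flat data, set u to mean activity and use half the lowest density as a rough ceiling for K. Spent medium can itself raise activity and inflate u.

5. Report ΣV(blend density) − ΣV(monoculture density) as the population effect. For amylase, these curves predict much better than per-cell scaling, though less well than the unweighted total.

6. Report observed activity − ΣV(blend density) in another column, because the two terms can partly cancel. This remainder only indirectly suggests changed secretion.

With a rescued poor grower, the bacterial totals run low and the curves run high. I wouldn't trust either for your fifth yeast, so put every blend containing it on the list for direct assay.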